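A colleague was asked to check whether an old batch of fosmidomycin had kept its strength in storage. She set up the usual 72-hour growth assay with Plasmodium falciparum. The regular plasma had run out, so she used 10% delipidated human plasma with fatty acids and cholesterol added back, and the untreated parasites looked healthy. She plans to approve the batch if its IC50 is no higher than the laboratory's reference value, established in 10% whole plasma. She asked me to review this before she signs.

This design could approve a batch that has lost about two thirds of its activity, because the change of medium alone should lower the IC50 roughly threefold. Even 10% plasma supplies enough salvageable lipid, probably geranylgeraniol, to support protein prenylation while fosmidomycin inhibits isoprenoid synthesis. Fatty acids and cholesterol cannot replace it. Her healthy controls offer no reassurance, since untreated parasites make their own isoprenoids.

She should test old and fresh drug side by side in one lot of whole plasma and judge the batch by IC50(old)/IC50(fresh). Multiplying her result by three is no substitute, because that factor rests on limited evidence.

If she wants to adopt the new medium, it needs its own reference value. She should delipidate half of each donor's plasma, dialyze out the solvent, and supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. She should then assay both halves together with fresh drug, centering the delipidated dilutions on one third of the whole-plasma IC50.

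That reference should not be labeled salvage-free. Some prenol supply appears to survive delipidation, and lipid-rich albumin, the usual alternative, contains geranylgeraniol too.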